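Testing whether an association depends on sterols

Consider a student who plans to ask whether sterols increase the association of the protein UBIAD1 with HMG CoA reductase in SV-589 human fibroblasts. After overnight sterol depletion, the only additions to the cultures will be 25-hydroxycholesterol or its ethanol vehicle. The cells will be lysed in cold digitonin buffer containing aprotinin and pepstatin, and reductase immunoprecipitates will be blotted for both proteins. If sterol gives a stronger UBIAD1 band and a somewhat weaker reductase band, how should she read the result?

She should read it as a sterol-induced association. UBIAD1 is underrepresented in reductase precipitates from sterol-treated SV-589 cells when the cultures have been pretreated with the proteasome inhibitor MG-132, even though that drug preserves reductase and increases recovery of its partner Insig-1. Her cultures receive only sterol or vehicle. The aprotinin and pepstatin are ordinary protease inhibitors that protect the extract after the cells are broken. Her design is therefore suitable, and the work proceeds in the standard way.

1. Grow equal numbers of cells, and deplete them of sterols for 16 hours in medium containing 10% lipoprotein-poor serum, 10 µM compactin and 50 µM mevalonate. This lets reductase accumulate.
2. Add vehicle or 1 µg/ml 25-hydroxycholesterol for 45 minutes at 37°C. Binding is present by 30 minutes and continues as reductase is degraded.
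3. Lyse for 30 minutes at 4°C in PBS containing 1% digitonin, 5 mM EDTA, 5 mM EGTA and the protease inhibitors.
4. Clear the extract at 20,000×g for 10 minutes at 4°C, and reserve some supernatant as input.
5. Immunoprecipitate reductase from the remainder, with the customary control IgG alongside.
6. Blot inputs and precipitates for both proteins, and compare the UBIAD1 signal above background between vehicle and sterol.

The weaker reductase band is expected, because sterols trigger destruction of the enzyme. It does not undermine the conclusion, since recovering less reductase would not by itself bring down more UBIAD1. The inputs show whether similar amounts of UBIAD1 were available, and the IgG lane shows how much sticks nonspecifically.

The student should run the experiment as planned and, given similar UBIAD1 inputs and a clean IgG lane, report the stronger band as increased association in response to sterol.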